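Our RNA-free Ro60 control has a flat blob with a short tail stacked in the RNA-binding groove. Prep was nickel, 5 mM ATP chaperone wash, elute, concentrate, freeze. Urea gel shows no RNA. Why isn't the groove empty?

It's most likely ATP left over from the chaperone wash. A flat blob with a short tail is what a stacked adenine with its ribose and partly ordered phosphates looks like, and an RNA-binding groove offers both stacking partners and positive charge. At 5 mM even a weak site fills, and nothing afterward was designed to remove it, since concentrating doesn't lower the free nucleotide concentration. A single nucleotide wouldn't show on a stained urea gel, so your protein can be free of RNA and still have an occupied groove. Some of it may now be ADP.

The less likely alternative is a tiny host RNA fragment that also escaped the gel. Suspect that if the density continues into a second base.

1. Take a UV spectrum of a thawed aliquot against matched buffer, because imidazole stocks can absorb. Clean protein has an A260/A280 near 0.6, though one nucleotide on a protein this size raises it only modestly.
2. Denature 1 to 2 nmol with cold methanol, spin, and analyze the supernatant by LC-MS or anion exchange against ATP, ADP and AMP. A luciferase assay is quicker but only detects ATP. Include some concentrator filtrate to distinguish bound from free nucleotide.
3. In the next prep, follow the ATP wash with 10 to 20 column volumes of buffer containing 1 M NaCl. Then lower the salt, run heparin and finish with gel filtration. Those last two columns may also rescue your frozen stock.
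4. For a direct test, prepare a portion by the original protocol without ATP. If the blob survives, treat the lysate with nuclease and use the same salt wash and heparin steps.

If ATP is confirmed, model only as much as the density supports and report the structure as RNA-free with bound nucleotide. It probably remains a fair control for overall conformation, but use the cleaned protein for any claim about side chains in the empty groove.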